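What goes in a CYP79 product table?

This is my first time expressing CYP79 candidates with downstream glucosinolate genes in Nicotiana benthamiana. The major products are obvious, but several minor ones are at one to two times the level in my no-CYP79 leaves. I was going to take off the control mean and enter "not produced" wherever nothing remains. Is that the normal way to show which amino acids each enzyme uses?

That could delete real substrates. What control leaves make can vanish once a working CYP79 is present, so a reading equal to the control could be all plant, all enzyme or a mixture.

Publish the numbers as measured, with detection limits and two control columns. One is your no-CYP79 treatment, and the other is an active CYP79 that does not use the amino acid concerned, run with identical downstream genes and doses. Suppression is thinly documented, and comparing those columns checks it in your plants. Label control-level products "unresolved", and specify the pathway, because another may change the profile.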